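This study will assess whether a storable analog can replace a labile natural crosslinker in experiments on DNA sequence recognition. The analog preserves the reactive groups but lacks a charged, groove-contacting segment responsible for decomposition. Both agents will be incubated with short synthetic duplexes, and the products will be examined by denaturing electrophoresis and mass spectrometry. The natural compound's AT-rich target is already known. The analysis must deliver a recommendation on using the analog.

A crosslink band arises when a molecule occupies a site and reacts with both strands. Occupancy reflects attractions and clashes, and one segment can supply an attraction at the native target and a clash elsewhere. Its removal may therefore carry the ranking past equality into reversal. Intact reactive groups do not guarantee appreciable reaction at the native target.

**Prediction.** We will record the segment's likely contribution at each site. If it both aids AT binding and opposes GC binding, reversal will be considered a serious possibility.

**Substrates.** Matched duplexes will each contain one candidate site, avoiding inflated yields from overlaps. Central, reacting and flanking positions will receive single and double GC substitutions, since exclusion may require two.

**Exposure.** Both agents will be tested throughout, at exposures that leave their respective best substrates unsaturated. The native target will not be the analog's sole positive control. Conditions will be matched where feasible. Should isolation prove impossible, producing bacteria will supply the natural compound, alongside an isogenic nonproducer.

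**Primary comparison.** We will compute F = C/(C + U), where C and U are crosslinked and uncrosslinked intensities. Because effective doses differ, F will be ranked within agents. Sites the natural compound rejects are essential, as they distinguish a generally weaker analog from a redirected one.

**Product identity.** Heat depurination, piperidine cleavage and fragment analysis will locate reacting bases and expose single-strand adducts. The intact crosslinked duplex's added mass will be compared with the expected value, without claiming to resolve isomers.

**Decision.** We will recommend substitution only when rankings and reaction positions correspond across favored and rejected sites. Reversal rests on narrow evidence and will not be assumed. Any discrepancy will be attributed to the missing segment only after pH differences and alternative forms of the analog have been addressed.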